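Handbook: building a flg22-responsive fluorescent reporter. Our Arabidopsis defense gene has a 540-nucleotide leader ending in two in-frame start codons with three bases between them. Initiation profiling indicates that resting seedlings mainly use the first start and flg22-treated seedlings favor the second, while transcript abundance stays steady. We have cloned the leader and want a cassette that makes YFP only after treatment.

Give the first start a strong Kozak context, add about 15 nucleotides between the starts, and shift the frame, all in one construct.

1. Retain all 540 nucleotides, because a shortened leader may not switch.
2. Make the bases just before the first start adenine-rich, with a purine at −3. A frameshift alone leaks because ribosomes that miss this start still reach YFP. Elicited bypass can survive the stronger context.
3. Insert five histidine codons between the starts, since context or spacer alone can leave background.
4. Add one more base, giving 3 + 15 + 1 = 19. This is not divisible by three, so the first start becomes a decoy.
5. Begin YFP at the second start. The native coding region can be dispensable.
6. Exclude extra starts and any decoy-frame stop before YFP, which could permit reinitiation.
7. Compare mock and flg22 treatment across combined, frameshift-only, context-only and spacer-only versions, with in-frame positive controls, because this recipe rests on one leader. Check background by immunoblot, and confirm that protein rises while mRNA does not.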